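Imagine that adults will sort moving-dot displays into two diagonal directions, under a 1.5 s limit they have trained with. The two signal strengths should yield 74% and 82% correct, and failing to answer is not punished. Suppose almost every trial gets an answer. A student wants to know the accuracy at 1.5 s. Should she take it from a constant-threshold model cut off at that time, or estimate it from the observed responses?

1. What is wrong with the usual cut-off model?

It can overpredict late accuracy. Estimates for both strengths can meet near chance at the deadline.

2. Doesn't near-complete responding show that the limit was harmless?

No. People might finish in time by guessing or by settling for weaker evidence.

3. Which option should she take?

She should start from the responses, since results differ across labs. She should plot accuracy against response time with confidence intervals and check the model's predicted misses and late accuracy. If slow responses are too sparse, she should give no deadline value.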